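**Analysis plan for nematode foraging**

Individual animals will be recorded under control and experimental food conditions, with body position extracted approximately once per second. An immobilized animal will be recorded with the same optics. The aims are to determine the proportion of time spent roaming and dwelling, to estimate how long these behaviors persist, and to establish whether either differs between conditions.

We will segment tracks with a hidden Markov model using Student's t emissions with five degrees of freedom and scale matrix 0.6 times the covariance. Gaussian emissions are unsuitable because isolated extreme frames survive transformation and can fragment bouts.

Inputs will be speed and acceleration, each transformed as asinh(value/noise) using the immobilized recording, plus a Bernoulli reversal indicator (v₁·v₂ < 0). Acceleration, whose correlation with speed characterizes dwelling, will be |v₂−v₁|/Δt, with the sum substituted at reversals. Turning angle will be omitted as unreliable during slow movement.

A one-state fit will be split by speed and refined through forward-backward and posterior-weighted moments. Covariance will remain shared, and switching probability fixed at Δt/86,400 s, until convergence. One unconstrained pass will follow.

Temporally shuffled data should yield almost no switching. We will report durations for penalty constants from 300 to 86,400 s. Because evidence across setups is limited, we will also review labels against video. Occupancy comparisons will use common states, with individual fits to detect altered movement within them.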